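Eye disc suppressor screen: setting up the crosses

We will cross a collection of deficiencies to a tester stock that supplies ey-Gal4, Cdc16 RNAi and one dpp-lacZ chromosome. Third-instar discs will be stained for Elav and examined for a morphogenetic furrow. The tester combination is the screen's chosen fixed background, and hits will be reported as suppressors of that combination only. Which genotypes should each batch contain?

1. Keep the same dpp-lacZ chromosome in every group, including the baseline. In eye discs, one dpp-lacZ line worsens partial Cdc16 knockdown from poor furrow progression to no furrow. That misleads when the defect in carriers is attributed to the RNAi alone. Here the conclusions concern the whole combination, so any enhancement belongs to the intended baseline and no reporter-free group is needed.

2. Cross the tester to the collection's parental background in each batch. This provides the unsuppressed phenotype against which candidates are judged.

3. Rear all crosses at one temperature and dissect at the same stage. Gal4-driven knockdown varies with temperature, and furrow position varies with age.

4. Confirm that scored larvae carry the driver, RNAi and reporter. Losing any one of them could pass for suppression.

5. Record furrow presence and the Elav-positive fraction of the eye field. These show whether differentiation has recovered and how far.

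6. Repeat promising crosses to exclude chance variation. List those that consistently improve on the baseline as suppressors of Cdc16 RNAi plus dpp-lacZ.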